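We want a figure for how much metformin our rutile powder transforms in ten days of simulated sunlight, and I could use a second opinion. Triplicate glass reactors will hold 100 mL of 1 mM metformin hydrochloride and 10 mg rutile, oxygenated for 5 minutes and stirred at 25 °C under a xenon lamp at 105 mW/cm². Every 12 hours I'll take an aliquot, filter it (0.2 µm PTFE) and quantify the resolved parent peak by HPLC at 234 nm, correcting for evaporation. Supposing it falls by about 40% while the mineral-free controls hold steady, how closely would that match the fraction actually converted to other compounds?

I'll start with the mass balance. Each reactor holds 100 µmol of metformin, so a 40% fall means 40 µmol, or about 5 mg as free base, has left the dissolved parent pool.

Could that be stuck to the rutile and removed by the filter? Mineral-free controls would not reveal it, but 10 mg of powder would have to carry half its own weight in metformin. If I allow a generous 50 m²/g and roughly two molecules per square nanometre, a complete monolayer holds under 2 µmol. That is at most about two percentage points of the loss, and probably much less for such a water-soluble cation. Adsorption cannot plausibly explain 40%.

I also wonder about the measurement itself. Significant retention on PTFE is unlikely at 1 mM, and the controls pass through the same filters. Products absorbing at 234 nm could hide some conversion if they coeluted, but the parent peak is resolved. Evaporation is corrected, and withdrawing well-mixed aliquots does not itself change concentration, though I would keep them small so that twenty samplings leave the illuminated volume similar.

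I would therefore expect the measured fall to match actual conversion closely, within a few percentage points including analytical error. I would report about 40% transformed in ten days in the presence of illuminated rutile under these conditions, with the steady controls showing negligible loss without the mineral. That figure describes conversion to other compounds, and does not say how much was fully mineralized.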